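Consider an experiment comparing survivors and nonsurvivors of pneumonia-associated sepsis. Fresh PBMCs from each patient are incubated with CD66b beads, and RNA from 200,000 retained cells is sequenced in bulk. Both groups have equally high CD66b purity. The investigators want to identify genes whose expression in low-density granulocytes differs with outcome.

A magnet retains any cell carrying enough beads. In sepsis, this can include G granulocytic cells (CD66b-high CD14⁻CD15⁺) and M monocytic cells (CD66b-low CD14⁺CD15⁻). Among N recovered cells, purity is (G + M)/N. Replacing granulocytes with monocytic cells leaves this unchanged, so purity cannot reveal f = M/(G + M).

Finding f requires a second marker. Plot CD14 against CD66b for each product's live singlets, including monocyte scatter, and count both populations, using fluorescence-minus-one controls to define positivity.

Now let each granulocyte yield one unit of RNA and each monocytic cell r units. Ignoring other cells, the monocytic share is

Mr/(Mr + G) = fr/(fr + 1 − f).

With an illustrative r = 4, fractions of 0.05 and 0.20 give 17% and 50%. Equally pure samples can therefore differ in expression without any granulocyte changing.

Typical values of f are not established, so measure it per patient. Test whether VCAN and CSF1R follow it and whether outcome differences persist after adjustment. For granulocyte-specific expression, bring f near zero by sorting CD66b-high CD14⁻ cells.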